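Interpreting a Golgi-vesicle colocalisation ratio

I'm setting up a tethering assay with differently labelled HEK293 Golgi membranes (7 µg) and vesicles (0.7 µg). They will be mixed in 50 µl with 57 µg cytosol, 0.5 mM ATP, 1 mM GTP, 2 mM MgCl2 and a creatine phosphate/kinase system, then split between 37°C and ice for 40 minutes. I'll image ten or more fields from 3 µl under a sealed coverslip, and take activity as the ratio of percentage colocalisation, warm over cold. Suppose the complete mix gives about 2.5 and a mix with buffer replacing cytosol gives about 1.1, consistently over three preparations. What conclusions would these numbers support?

Your mix contains about 1.1 mg/ml cytosol and 0.15 mg/ml membranes. Assuming roughly a billion Golgi fragments per ml, a vesicle should meet one every minute or so, and about three times less often on ice. Forty minutes therefore allows many encounters at either temperature, so the ratio should mainly reflect whether contacts hold. The 2 mM magnesium covers your 1.5 mM nucleotide, and the creatine phosphate system should maintain ATP with so little protein present.

Warming could make membranes stick nonspecifically, but it would have to supply most of the 1.5 excess over the cold baseline to change your reading. The buffer mix experiences the same warming and gives only 0.1, roughly 7% of that. Membrane stickiness alone is therefore a minor contributor.

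Cytosol could instead act as bulk protein or lower the cold denominator. At about 1 mg/ml, it is around a hundredfold too dilute for substantial crowding, and your raw percentages will show whether the warm value rose or the cold value fell.

These numbers support a reproducible, temperature-dependent and cytosol-dependent association of vesicles with Golgi, as expected for reconstituted tethering, with very little activity from the membranes alone. They don't separate tethering from subsequent docking or fusion, since all appear colocalised. They also don't establish a nucleotide requirement or identify the factors involved, which would need nucleotide omission or specific depletion.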